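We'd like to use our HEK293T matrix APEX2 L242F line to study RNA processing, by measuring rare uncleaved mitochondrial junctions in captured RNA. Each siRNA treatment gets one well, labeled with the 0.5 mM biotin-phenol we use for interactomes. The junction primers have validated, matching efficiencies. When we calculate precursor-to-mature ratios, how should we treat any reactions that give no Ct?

Unequal amplification usually tops the list of concerns with ratios, but your primer validation covers it. Consider instead that your detection floor will be set by a recipe developed for different molecules. When capture is inefficient, rare species vanish first while common ones remain measurable, so the gaps in the data are not random.

At the protein dose, you may lose precursors while still seeing mature RNA. Entering zeros would exaggerate processing, and dropping those wells would bias the average toward precursor.

Report nondetects as below the detection limit, but first make them rarer by switching to 5 mM biotin-aniline. RNA yield is restricted at 0.5 mM, and this probe lifts it with no apparent cost in compartment specificity. Biotin-phenol cannot be raised that far without substantially more off-target RNA. Allow 30 minutes of loading at 37°C and 10 seconds of 1 mM peroxide, then quench and extract immediately. Confirm in control wells that enrichment over XIST is maintained and that your rarest junction falls within its standard curve.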